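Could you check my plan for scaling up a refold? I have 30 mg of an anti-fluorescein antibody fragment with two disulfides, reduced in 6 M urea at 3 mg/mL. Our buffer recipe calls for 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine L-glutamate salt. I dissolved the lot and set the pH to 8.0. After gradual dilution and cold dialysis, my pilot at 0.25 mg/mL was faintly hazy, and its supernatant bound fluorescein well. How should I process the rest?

A quick diagnosis that your final pH adjustment caused the haze would send you after a problem you do not have. That concern applies to arginine free base, which drives weak phosphate buffer to around pH 10–10.5. Some proteins may owe their solubility partly to that rise, and adding acid takes it away. Your recipe uses the glutamate salt, which dissolves near neutrality. There was no alkaline shift to undo, so keep the preparation that worked in your pilot.

1. Dissolve the phosphate, NaCl and arginine glutamate together. Chill the solution, adjust it to pH 8.0 and make it up to volume. Use some to prepare fresh 2 M and 1 M urea.
2. Stir your 10 mL of protein on ice and slowly add 10 mL of the 2 M solution. Follow with 20 mL and then 40 mL of the 1 M solution. The urea falls to 4, 2.5 and 1.75 M.
3. Add 40 mL of buffer without urea. You now have 120 mL at 0.25 mg/mL. Matching the pilot's concentration matters most here, because aggregation increases as folding chains become more crowded.
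4. Dialyse in the cold for about 16 hours, replace the bath, and continue for 6–12 hours. Keep the pilot's tubing width and ratio of bath to sample so that urea leaves at a similar rate.
5. Spin out any haze, then measure soluble protein and fluorescein binding. Run a non-reducing gel to look for disulfide-linked oligomers. Judge the batch by total binding activity per milligram of starting material, because a clear solution can contain inactive fragment.
6. Move a small aliquot into your storage buffer. If it stays soluble and still binds, exchange the remainder.

A little precipitate is common in refolding, and with good binding in the supernatant it is no reason to delay.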